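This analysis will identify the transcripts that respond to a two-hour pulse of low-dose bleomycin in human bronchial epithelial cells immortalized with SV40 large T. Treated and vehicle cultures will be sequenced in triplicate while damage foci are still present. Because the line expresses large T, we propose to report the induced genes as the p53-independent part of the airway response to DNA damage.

That label must first be tested. Large T mouse fibroblasts still induce p53 targets after TRF2 deletion, probably because strong damage activates p53 despite the inhibitor. For a brief treatment of human cells, we will assume neither induction nor silence.

After confirming the damage, we will test the treated-versus-vehicle comparison for enrichment of the Hallmark p53 set and inspect CDKN1A, MDM2 and GDF15. If they rise together, we will drop the label "p53-independent". If they do not, we will take our questions about the p53 response to primary bronchial cells.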